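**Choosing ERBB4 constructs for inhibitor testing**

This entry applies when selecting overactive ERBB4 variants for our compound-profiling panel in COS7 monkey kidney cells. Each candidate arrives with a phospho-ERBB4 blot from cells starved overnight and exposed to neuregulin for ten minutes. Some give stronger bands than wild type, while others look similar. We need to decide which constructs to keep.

1. Keep candidates that resemble wild type, because short starvation and stimulation can hide activation.
2. Compare wild type with activating S303F over several serum-free days, including day four. Differences can take that long to become clear in COS7, though timing evidence is sparse.
3. Reblot candidates at a duration that separates those controls, with and without continuous neuregulin, to capture sustained signalling.
4. Divide phospho/total ERBB4 by the matching wild-type ratio, since receptor levels can shift. Advance candidates with reproducible increases.
5. Include S303F every time, because negatives are uninterpretable unless it exceeds wild type.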